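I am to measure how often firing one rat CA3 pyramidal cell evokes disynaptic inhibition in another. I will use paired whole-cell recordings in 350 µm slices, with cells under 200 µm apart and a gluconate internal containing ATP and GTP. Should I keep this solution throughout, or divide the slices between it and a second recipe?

Every pair will be exposed to my solution, and I mean to call the result normal. Measuring reagents can move the baseline they are supposed to reveal. Bafilomycin, added to measure cellular recycling, itself raises a signal that starts recycling, probably through oxidative stress.

For that to mislead me, my particular readout must respond to the reagent. Direct excitation between these cells does. Standard patching finds 1% connectivity or less where nucleotide-free pipettes or voltage imaging find 4–5%, possibly because spilled ATP and GTP suppress transmission. That would need testing before anyone invoked sparse wiring or cut axons.

But I am counting disynaptic inhibition, which barely differs with or without the nucleotides. I'll keep the usual solution throughout, divide inhibitory responses by tested directions, and report that as the frequency of disynaptic inhibition.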